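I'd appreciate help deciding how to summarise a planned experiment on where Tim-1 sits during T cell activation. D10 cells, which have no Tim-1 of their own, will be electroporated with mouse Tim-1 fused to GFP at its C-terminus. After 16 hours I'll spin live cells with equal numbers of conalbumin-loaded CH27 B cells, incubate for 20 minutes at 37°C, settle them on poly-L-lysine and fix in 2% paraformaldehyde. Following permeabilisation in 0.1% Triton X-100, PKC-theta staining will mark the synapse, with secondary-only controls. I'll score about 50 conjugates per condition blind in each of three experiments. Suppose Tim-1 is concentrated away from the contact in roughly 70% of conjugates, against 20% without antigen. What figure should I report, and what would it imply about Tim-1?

The natural measure is the percentage of conjugates with Tim-1 concentrated away from the contact. With about 150 per condition, the 50-point difference has a counting error of roughly 5 points, so the main question is whether the preparation could create it.

Timing is reasonable. Synapses form within minutes, and actin-driven transport at roughly 1 to 3 µm per minute can carry protein around a 10 µm cell in about 5 to 15 minutes, within the 20 allowed. Sixteen hours is also ample for GFP maturation and surface delivery. Contact with poly-L-lysine and fixation could disturb some protein, but both conditions share these steps, and they would have to act very selectively to produce this gap.

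The fusion is a second consideration. GFP sits on the cytoplasmic tail, where it could hinder interactions, and high expression could saturate anchoring proteins. Saturation would most likely spread excess Tim-1 evenly and weaken the polarity. GFP also reports vesicular protein, but the centrosome and Golgi turn towards the synapse, so that pool would tend to work against a distal signal. Neither effect readily explains the result, although similar patterns in dim and bright cells would be reassuring.

Finally, PKC-theta will rarely mark a synapse without antigen. Defining the contact by cell apposition in both conditions keeps the scoring comparable, and the 20% baseline is close to the roughly 25% expected if a cap fell randomly into one of four sectors.

The figure to report is about 70% of conjugates with Tim-1 away from the contact, against 20% without antigen, a difference of 50 percentage points. It should be shown as the mean and spread of the three experiments, with each value plotted. This implies that antigen recognition drives Tim-1-GFP away from the synapse in D10 cells, consistent with movement towards the distal pole. It does not establish whether Tim-1 promotes or inhibits signalling from there.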